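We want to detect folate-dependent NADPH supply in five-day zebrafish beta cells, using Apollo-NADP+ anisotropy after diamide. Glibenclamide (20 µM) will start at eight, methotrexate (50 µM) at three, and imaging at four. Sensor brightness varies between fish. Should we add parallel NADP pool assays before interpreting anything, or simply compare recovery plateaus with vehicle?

Best answer: Brightness needn't concern you, since anisotropy is an intensity ratio.

Subtracting a blocked response can mislead when the drug also reaches a neighbouring process. Prolonged bafilomycin, for instance, hides protein delivery to lysosomes, probably by stalling exit from the Golgi. Methotrexate likewise hides folate's contribution when present throughout the stress, possibly by stopping NAD kinase from expanding the NADP+ pool. That requires exposure while the cells adapt, and yours get seven hours without it.

Take the simple comparison. A final-hour dose within eight hours of stress is the condition under which it works. Use 10 to 15 fish per group, measure the plateau after ten minutes of washout, and expect methotrexate to lower it while half-time stays similar.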